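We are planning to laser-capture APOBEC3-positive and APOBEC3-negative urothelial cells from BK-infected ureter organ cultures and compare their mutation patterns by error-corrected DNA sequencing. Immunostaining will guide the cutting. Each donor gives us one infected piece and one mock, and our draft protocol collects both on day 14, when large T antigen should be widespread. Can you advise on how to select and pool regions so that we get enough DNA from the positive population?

Your yield depends first on collection day. At day 14 there may be almost no APOBEC3-positive cells to capture, despite extensive large T antigen. That population develops later, around infected cells undergoing extrusion, so collect both pieces at approximately day 21.

Survey guide sections through each block for nuclear inclusions, nuclear breakdown and VP1-positive cells detaching from intact epithelium. Double-label for APOBEC3 and viral antigen, with a positive staining control. Within each donor, make separate pools of APOBEC3-positive neighbours lacking viral antigen, infected cells, distant APOBEC3-negative cells and mock epithelium. Cutting only infected cells would leave most of your target on the slide.

Try one donor before committing to libraries, as the schedule rests on sparse, qualitative evidence. Measure DNA recovery to decide how many foci to pool. Delay subsequent collections if extrusion has not begun and mocks remain sound, and advance them if little epithelium survives.

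Staining does not guarantee that mutations have accumulated by then, and neighbours without viral antigen could still contain virus.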